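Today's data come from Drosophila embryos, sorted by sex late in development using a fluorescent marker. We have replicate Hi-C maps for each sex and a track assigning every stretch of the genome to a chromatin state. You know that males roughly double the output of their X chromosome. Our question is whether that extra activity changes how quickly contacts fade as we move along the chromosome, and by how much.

Before answering, remember that fly homologs pair, and the male X has nobody to pair with. You might reason that removing a partner just removes its contacts, which matter most at long range, so the curve should steepen. But you have assumed that the remaining chromosome holds its shape. Let it move in a simulation and the curve gets shallower, probably because one fibre bends more easily than two joined together. That is the same direction in which activity pushes it.

First we measure. Bring raw cis counts down to equal coverage, and balance each chromosome on its own without the first two diagonals. Using 25 kb bins, fit the median contacts to log P = a + b log s, starting with 50–375 kb and keeping to the straight portion. Expect the male X slope to be roughly 0.1 less negative than the autosomes. Judge that against the female X and the spread among autosomes, across replicates and normalizations.

So far we have controlled only depth. For pairing, we build self-avoiding, semiflexible polymers whose beads each carry 10 kb and a chromatin label. Set bead size to 105 nm, bending rigidity to 1.5 kT, same-state contact energy to −0.1 kT and density to 0.009 bp/nm³. Start two copies side by side, tethering about all active beads, three quarters of Polycomb beads and half of the rest.

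Now for the essential move. Start again with the copies apart, no tethers and exactly the same labels, and let them refold. For each condition, gather a few hundred trajectories, score contacts within 160 nm and fit the slope. The gap is our estimate for pairing alone.

Finally, separate both real and simulated curves by state. Unpairing should move all states similarly, so look for a shift in silent chromatin. Take that check seriously, because we are relying on one model in which flexibility was inferred. Only the shift left unexplained is a candidate for activity.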